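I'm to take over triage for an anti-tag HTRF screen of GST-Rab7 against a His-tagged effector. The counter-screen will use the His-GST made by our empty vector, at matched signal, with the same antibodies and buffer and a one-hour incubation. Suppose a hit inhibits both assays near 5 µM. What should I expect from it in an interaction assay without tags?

This would mean judging a hit by its activity on a lone, doubly tagged protein. That can mislead when the protein includes the target, since real binders may lower its signal, perhaps by altering association between GST-paired molecules.

But that route needs Rab7, its effector or a close relative in the well, and the empty vector supplies only tags. Binding to Rab7 can't explain inhibition where there is no Rab7. With matching potencies, interference with the tags or detection is enough to explain the primary result.

I should therefore expect no specific disruption of the untagged complex. I'll reject such a hit as usual, and save follow-up for compounds that spare the counter-screen.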